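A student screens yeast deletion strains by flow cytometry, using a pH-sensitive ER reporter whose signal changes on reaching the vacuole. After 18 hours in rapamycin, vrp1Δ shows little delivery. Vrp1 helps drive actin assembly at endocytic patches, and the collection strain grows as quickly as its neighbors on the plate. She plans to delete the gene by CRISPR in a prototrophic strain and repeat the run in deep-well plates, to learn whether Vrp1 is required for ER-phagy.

Question 1. Her most important step is to choose the assay window from the survival of fresh knockouts. Why, and how?

Answer. Losing Vrp1 should impair growth, so the thriving collection strain may have acquired suppressors that restore fitness but leave the reporter defect. She should expect a sick remake. Severe patch mutants tolerate long rapamycin treatment poorly, and fresh end3Δ cells die extensively. Dead cells lose their pH gradients, so a cytometer does not escape the problem, and collecting more events will not repair it.

She should spot the parent, collection strain and fresh knockouts at 25 and 37 °C. Heat sensitivity confined to the fresh isolates suggests suppression, although it identifies no mutation. Because the evidence for death is qualitative, she must count dead cells herself at zero, three and 18 hours. Good survival would justify her original endpoint.

Question 2. What should she run if the cells die?

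Answer. She should fuse Vrp1 to an auxin-inducible degron in a TIR1 strain, start with 250 µM auxin for 90 minutes, and confirm protein loss. She then adds 200 ng/mL rapamycin. Acute loss can still kill overnight, and reporter delivery is slow, so she should switch to microscopy at zero and three hours. The score is 100 × Atg11 puncta overlapping Atg40 / all Atg11 puncta. Controls should roughly triple, while a defect flattens the increase. She needs vehicle controls and auxin-treated cells without the degron.

Question 3. What else does a claim of selective ER-phagy failure require?

Answer. Colocalization covers only an early step. She should measure degradation at 16 hours in a milder pathway mutant such as myo5Δ, blotting a GFP-tagged ER protein and normalizing free GFP / (free + fused GFP) to wild type. Normal Pho8Δ60 activity would then argue against general autophagy failure.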